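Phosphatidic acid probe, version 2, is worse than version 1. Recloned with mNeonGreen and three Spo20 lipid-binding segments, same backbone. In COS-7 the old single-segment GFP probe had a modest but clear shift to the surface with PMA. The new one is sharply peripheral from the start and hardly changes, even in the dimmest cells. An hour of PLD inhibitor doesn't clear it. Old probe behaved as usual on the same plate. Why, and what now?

Most likely three segments bind too well. Spo20 is a cationic amphipathic helix that also binds other anionic lipids, so three copies can hold the probe at the surface through resting PA, PS and phosphoinositides, leaving no cytosolic pool to recruit. The dim cells argue against overexpression, so a weaker promoter is unlikely to help, and the old probe shows that PMA worked. The inhibitor result doesn't exclude PA binding, since DAG kinases also make it.

1. Make one- and two-segment mNeonGreen versions, keeping the original linker, any nuclear export signal and, for the single copy, the tag position. Even two segments back to back may stick, so try one on each side of mNeonGreen. Separating them may lessen resting binding, though that's uncertain for Spo20. I'd bet on the single copy. Sequence version 2 meanwhile to exclude a cloning surprise.

2. Compare them with version 1 at matched low expression, dropping any with a strong resting rim before adding your usual PMA dose. Measure fractional cytosolic loss, which is easier than tracing the rim in flat COS-7 cells. If even the single copy is stuck at the surface, suspect the tag or junction.

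3. Check that the winner's response falls after 30 minutes of pretreatment with about 750 nM FIPI. A binding-deficient mutant makes a useful negative control.

If neither improves on the original, try the published PASS probe, a single Spo20 segment with an export signal, or keep version 1 and image it by TIRF against a membrane marker. That often makes a modest shift easy to measure without further cloning.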